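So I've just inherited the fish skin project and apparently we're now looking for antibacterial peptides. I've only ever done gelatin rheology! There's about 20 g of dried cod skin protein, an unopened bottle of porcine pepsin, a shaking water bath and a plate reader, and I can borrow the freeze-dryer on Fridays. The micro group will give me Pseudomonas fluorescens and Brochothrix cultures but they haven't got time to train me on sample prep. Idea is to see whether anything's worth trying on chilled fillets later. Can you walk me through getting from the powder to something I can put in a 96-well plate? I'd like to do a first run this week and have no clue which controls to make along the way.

Start with a 2 g pepsin digest, timed for Friday's freeze-dryer.

1. Disperse 2 g in 100 mL water, warm to 37 °C and adjust to pH 2 with 1 M HCl.
2. Add 20 mg pepsin and shake for four hours, readjusting the pH occasionally.
3. Alongside, run protein without pepsin and pepsin without protein. The latter is your process blank.
4. Stop the pepsin by gradually stirring in 1 M NaOH until the pH is stable at 8.0, treating the controls alike. The usual heat stop can weaken lactoferrin digests, and although cod skin may be unaffected, it's easy to avoid. Record acid and base volumes and match the blank's salt, since salt can mimic activity.
5. Centrifuge at about 10,000 g for 15 minutes, freeze the supernatants in shallow layers overnight and freeze-dry.
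6. Dissolve the digest at 40 mg/mL in broth, reconstitute the controls equivalently, adjust to the broth's pH and filter at 0.22 µm. Warm the undigested control if it gels.
7. Make twofold dilutions in triplicate, 50 µL per well, and add 50 µL culture at 10⁶ CFU/mL. Tryptic soy broth suits both organisms.
8. Include untreated bacteria, sterile broth, gentamicin and uninoculated sample for background absorbance.
9. Incubate at 25 °C, as both dislike 37 °C, and read OD600 over 48 hours.

Skin digests are often weak, so delayed growth counts as a lead. If nothing shows, try a 3 kDa permeate. Confirm hits at 4 °C before trying fillets.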